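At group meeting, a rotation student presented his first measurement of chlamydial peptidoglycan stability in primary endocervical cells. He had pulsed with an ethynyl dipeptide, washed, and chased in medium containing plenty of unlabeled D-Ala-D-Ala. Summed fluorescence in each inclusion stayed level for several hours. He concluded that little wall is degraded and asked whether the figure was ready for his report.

Repeat the chase with 125 µM MP265, after checking that this reversible inhibitor prevents labeling when given with the probe. Bacteria can keep drawing on retained probe despite washing and unlabeled competitor, so a level signal may conceal fast replacement. Sample treated and vehicle wells several times within the first hour. Then remove the drug and look again after 30 and 60 minutes, adding no probe. Loss followed by recovery shows that relabeling was masking turnover. Claim a stable wall only if the signal holds while incorporation is demonstrably blocked.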